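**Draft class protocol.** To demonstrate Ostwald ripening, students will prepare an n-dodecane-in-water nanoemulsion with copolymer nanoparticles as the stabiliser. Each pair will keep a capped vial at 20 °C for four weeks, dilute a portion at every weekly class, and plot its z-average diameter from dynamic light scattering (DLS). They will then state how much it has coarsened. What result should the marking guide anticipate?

**Comments.** The exercise watches a diverse population through one summary value. Changes in spread, or the emergence of a subgroup, need not register in such a value.

Here the plot may well be nearly horizontal, even as droplets grow and DLS polydispersity roughly doubles. This mismatch has no agreed explanation. Students would conclude that the particles had stopped the very process being demonstrated.

The guide should say that a level z-average leaves the extent of coarsening undetermined, and that stability is judged from the full distribution. Revise as follows.

1. Record polydispersity with each reading, treating a clear rise as broadening.
2. Separate fresh and weekly samples by size in an analytical centrifuge, using 1% v/v droplets in 2 mm cells at 500 to 4000 rpm.
3. Overlay the volume-weighted cumulative curves.
4. Assess changes in width, mean and any second population against the scatter between pairs.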